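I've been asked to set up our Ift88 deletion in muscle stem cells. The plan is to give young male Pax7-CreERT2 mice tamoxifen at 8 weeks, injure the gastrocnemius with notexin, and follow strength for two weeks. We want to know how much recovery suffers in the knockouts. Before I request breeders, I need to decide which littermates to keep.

First, I must breed Cre-positive +/+ littermates as my controls and give them tamoxifen too. Cre-positive flox/+ mice would be the customary choice, but one Ift88 copy isn't enough in these males. Their stem cell ciliation and strength recovery both fall between wild type and knockout. If I used them as controls, or mixed them in with +/+, I would lower my reference and make the knockout effect look too small. I'll cross flox/+ with flox/+, with Cre from one parent, and analyze the heterozygous sons as their own group.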